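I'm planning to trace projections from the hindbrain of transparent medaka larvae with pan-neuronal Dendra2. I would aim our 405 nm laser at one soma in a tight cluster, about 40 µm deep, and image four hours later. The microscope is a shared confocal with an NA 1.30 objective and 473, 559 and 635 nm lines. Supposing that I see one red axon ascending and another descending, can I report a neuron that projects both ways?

Only if you can trace both axons to the same soma. Your inference assumes that the place where you aim is the only place that gets labelled. In a thick, transparent specimen, light travels through everything in line with the target, and a one-beam reaction can proceed wherever enough of it is absorbed.

That happens with violet conversion in zebrafish, even at low power, and I would suspect it in medaka. An ascending neuron sitting just over a descending one could look like a single cell with two projections. An image of the focal plane alone might reveal nothing amiss.

Your shared microscope can probably do better as it stands. Primed conversion, using blue and visible red light, needs no optics to split the beams at NA 1.30. Its tighter localisation probably comes from needing both colours at one spot. Gel widths are around 4 µm at 20 µm depth and 8 µm at 50 µm, so mount your cluster closer if you can.

Measure 2–4 µW of 473 nm and 1–2 mW of 635 nm at the sample. Run them together over a 4–5 µm circle within the soma, at about 2 µs per pixel, for seconds to a minute. Then reslice a z-stack before the axons fill, and proceed only if it shows one red cell body.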